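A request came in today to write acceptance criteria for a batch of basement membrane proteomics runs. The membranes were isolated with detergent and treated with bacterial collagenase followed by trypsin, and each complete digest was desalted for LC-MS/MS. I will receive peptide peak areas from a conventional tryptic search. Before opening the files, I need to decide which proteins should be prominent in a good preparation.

I could easily excuse weak collagen IV in advance, since its chopped helix will mostly escape the search. That would confuse coverage with intensity and might let poor digests pass. Its NC1 domains survive collagenase and are still in these samples. A few intense peptides from them could carry a large area, although that explanation is untested.

So my main criterion is that collagen IV should be among the leaders, without having to come first. I will compute 100 × summed collagen IV area / total matrix area, leaving cellular proteins out. For retinal vessels, I would anticipate around a sixth of the signal, or three to five times nidogen 1. The basis for those figures is narrow, so other tissues will need benchmarks from our own preparations.

Next I will look for an α1:α2 ratio near 2:1, with tolerances drawn from replicates.

Any sample with faint collagen IV goes on hold. I will examine its NC1 peptide peaks and ask whether centrifugation and microscopy showed anything left undissolved before I accept the result.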